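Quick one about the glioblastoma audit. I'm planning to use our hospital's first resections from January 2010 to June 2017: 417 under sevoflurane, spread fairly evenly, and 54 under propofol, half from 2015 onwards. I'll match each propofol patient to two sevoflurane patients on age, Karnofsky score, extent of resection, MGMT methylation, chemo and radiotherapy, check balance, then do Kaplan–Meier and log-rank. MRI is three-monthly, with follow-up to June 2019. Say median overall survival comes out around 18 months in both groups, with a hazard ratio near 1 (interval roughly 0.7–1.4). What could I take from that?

Let's picture a tumour cell left at the resection margin. It meets the anaesthetic for a few hours, then experiences weeks of healing and often steroids, followed by chemoradiation and perhaps further surgery. Any anaesthetic effect must survive all that to alter the date of death. This could dilute a brief biological effect, but the lasting effect is exactly what we want to measure, and the MRI schedule doesn't set that endpoint.

Would a cell in a propofol patient meet better care because it came along later? Half the propofol cases date from 2015 onwards, against about a third of the sevoflurane cases, so the imbalance is roughly 17 percentage points. Even if later care cut the death hazard by a generous 20% beyond the factors we match on, that would shift our hazard ratio by only about 4%. It is small beside our interval and couldn't hide a large effect. Later patients also have at least 24 months of potential follow-up, which takes us past the median. Adding year of surgery as a sensitivity check is enough.

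We also match on chemotherapy and radiotherapy, which the cell meets after the anaesthetic. If one agent left more patients fit for treatment, we would match away that benefit. However, this would require a substantial difference in treatment uptake, which is unlikely from anaesthetic choice alone. We can compare uptake before matching.

So we can say that, among comparable first resections at this hospital, we found no evidence of an overall survival difference between propofol and sevoflurane, with medians around 18 months. The interval argues against a very large effect but remains compatible with roughly a 30% lower or 40% higher hazard. With 54 propofol patients and 108 matches, we haven't shown equivalence or excluded a worthwhile modest benefit, and the audit gives no survival reason to change practice.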